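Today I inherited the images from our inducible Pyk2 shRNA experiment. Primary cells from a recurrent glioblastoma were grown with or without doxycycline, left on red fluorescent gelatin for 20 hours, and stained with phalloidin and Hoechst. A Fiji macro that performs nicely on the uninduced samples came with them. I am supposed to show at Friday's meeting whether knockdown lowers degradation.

The macro only recognizes darkness. Cells lacking Pyk2 can drag gelatin off the glass even when uninduced cells leave it flat, and counting those gaps could erase or invert a real decrease. I will first examine coded raw images from both groups for clean-edged holes next to bright folds. I will tally these separately, mask them out of background and degradation calculations, and then measure thresholded area per remaining nucleus. My slide should show results with and without masking. Since these cues are not validated, doubtful holes need a repeat with the protease inhibitor GM6001, which tears should survive.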